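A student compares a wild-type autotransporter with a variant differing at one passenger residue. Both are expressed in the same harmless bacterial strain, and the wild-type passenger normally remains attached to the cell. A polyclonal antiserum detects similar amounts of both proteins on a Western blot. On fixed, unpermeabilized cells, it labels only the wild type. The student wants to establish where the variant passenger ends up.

**1. Do these observations place the passenger inside the cell?**

No. Blots detect denatured protein, but cell labeling requires epitopes accessible after folding and fixation. A single change can eliminate labeling of an exported, functional passenger, probably by altering its conformation. Support is sparse and the frequency unknown, so location needs its own test.

**2. What should the student do next?**

She should expose intact, unfixed cells to proteinase K, starting at 20 µg/mL, 10^9 cells/mL and 37°C. The incubation must remove wild-type passenger yet preserve a protease-sensitive periplasmic control. After stopping it, she should blot with her antiserum, including undigested samples. She should also stain for a small tag inserted far from the substitution, checking expression and including tagged wild-type, untagged and export-defective cells.

**3. Which outcomes decide the matter?**

Digestion or surface tag labeling, preferably both, shows export. A defect requires protection in intact cells, digestion after permeabilization, no surface tag and no release. An empty supernatant alone means nothing for this normally attached passenger. Contradictory outcomes remain unresolved.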